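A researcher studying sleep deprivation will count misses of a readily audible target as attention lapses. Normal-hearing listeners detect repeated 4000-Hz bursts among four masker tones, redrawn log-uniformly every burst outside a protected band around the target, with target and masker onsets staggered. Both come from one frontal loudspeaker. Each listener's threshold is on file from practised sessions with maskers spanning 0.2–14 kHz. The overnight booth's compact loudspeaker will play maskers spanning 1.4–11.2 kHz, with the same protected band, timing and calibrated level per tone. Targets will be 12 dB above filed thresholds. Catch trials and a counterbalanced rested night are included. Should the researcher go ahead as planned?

A miss can be counted as a lapse only if an attentive listener would almost always detect the target. The question is therefore whether 12 dB above the filed threshold remains a comfortable margin in the booth.

Start with what is preserved. Level per tone and the number of tones are unchanged, so total masker power is about the same, and the protected band still limits direct cochlear masking at 4000 Hz. Both sounds come from one loudspeaker, so no spatial cue is gained or lost. Staggered onsets help listeners separate target from masker, but that benefit is already built into the filed thresholds and provides no extra reserve.

Next, work out where the four tones land. The original range covers about 6.1 octaves, whereas the new one covers three, centered almost exactly on the target. Tones that once fell harmlessly at a few hundred hertz are now reassigned to the target's neighborhood. Taking a one-octave protected band for illustration, the available range shrinks from 5.1 octaves to two, making the tones about 2.6 times as dense. With randomly changing maskers, detection depends heavily on hearing the repeated target as a separate stream, and more near neighbors make that harder. Thresholds could rise by a substantial part of the 12 dB, with large differences between listeners.

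Finally, consider whether the controls rescue the interpretation. Catch trials measure false alarms and cannot show why a target was missed. The rested night would expose a high baseline miss rate, but subtracting it would not solve the problem. Near threshold, a small sleep-related loss of sensitivity produces many extra misses, which would be mislabeled as lapses.

The researcher should not proceed on the filed values. An upward shift is likely, although its size is uncertain. Remeasure each rested listener's threshold in the booth with the 1.4–11.2 kHz maskers, set targets 12 dB above that, and confirm nearly perfect detection in a short block before the overnight sessions.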